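An enzymologist would naturally assume that liquid nitrogen keeps an extract as good as new. For catechol 1,2-dioxygenase, an enzyme that opens aromatic rings, freezing can instead destroy activity, for reasons unknown. A functional gene then looks useless, and an active control from another species may simply have different sensitivities.

The general point is that a temperature earns its reputation for safety on other proteins, and the next one need not share their tolerance.

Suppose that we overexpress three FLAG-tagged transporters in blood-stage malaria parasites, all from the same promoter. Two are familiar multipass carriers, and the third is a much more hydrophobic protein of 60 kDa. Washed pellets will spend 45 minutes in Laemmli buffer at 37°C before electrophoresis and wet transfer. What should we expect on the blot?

The incubation, like the enzymologist's freezing, is trusted because it usually does no harm. Expect the familiar carriers to appear, but allow that the third lane may be faint or empty even if the protein is made. Although 37°C is the standard gentle alternative to boiling, it can hide a very hydrophobic protein entirely, and the neighbouring bands would make that false negative persuasive. Aggregation is probably responsible. Too little is known to say how often this happens, so build the test into the first blot.

1. Treat each washed pellet with DNase I before adding SDS.
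2. Add room-temperature Laemmli buffer to a final 2% SDS and 5% β-mercaptoethanol.
3. Divide before warming, and give one aliquot 45 minutes at room temperature and the other 45 minutes at 37°C.
4. Load equal amounts beside untagged parasites treated both ways.
5. Inspect a long exposure before calling any lane negative, allowing for bands about 20–25% below predicted mass.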